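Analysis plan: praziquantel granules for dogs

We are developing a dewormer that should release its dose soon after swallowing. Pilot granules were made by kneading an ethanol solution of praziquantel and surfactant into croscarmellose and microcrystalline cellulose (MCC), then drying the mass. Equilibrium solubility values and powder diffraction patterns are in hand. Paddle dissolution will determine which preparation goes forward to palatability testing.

Our starting candidate will be remade by drying the solution onto croscarmellose alone, then blending in dry MCC. We will compare ten-minute release, in triplicate, against a dry blend and the identical composition dried with MCC, matching granule sieve fractions.

Dissolution will decide, because high solubility and low crystallinity cannot guarantee speed. Where drying with MCC hinders release, adding it afterward can roughly double the early amount dissolved, even when extra surfactant achieves nothing. Drying with MCC can also accelerate release, and laboratories disagree, so praziquantel's ranking must be measured.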